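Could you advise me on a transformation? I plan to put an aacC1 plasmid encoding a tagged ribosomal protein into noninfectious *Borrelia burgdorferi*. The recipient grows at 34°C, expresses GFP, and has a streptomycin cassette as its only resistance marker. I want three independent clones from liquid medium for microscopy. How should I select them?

Adding a marker to an engineered strain does raise the question of what it can already do, because resident genes can imitate newly delivered ones. Chick embryos, for example, can make an inherited viral protein that gets mistaken for a delivery vector's.

In *Borrelia*, that trouble comes from the PflgB-aphI kanamycin cassette. It can raise the inhibitory gentamicin concentration from about 20 to 80 µg/mL, so its carriers need at least 80, confirmed against the parent beforehand.

Your recipient lacks that cassette, and the streptomycin marker gives no major cross-resistance. Go ahead with the customary 40 µg/mL gentamicin, keeping streptomycin at 100 µg/mL. Run your ordinary no-DNA control, isolate clones by limiting dilution, and confirm them by PCR as usual.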